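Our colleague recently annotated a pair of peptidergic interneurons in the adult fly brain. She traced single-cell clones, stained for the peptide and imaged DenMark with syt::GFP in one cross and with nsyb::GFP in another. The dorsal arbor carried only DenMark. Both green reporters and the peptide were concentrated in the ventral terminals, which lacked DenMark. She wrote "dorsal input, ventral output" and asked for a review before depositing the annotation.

Most people would start by reading the DenMark arbor as input and the vesicle-rich terminals as output, and here that is right.

That reading can fail when a peptidergic arbor is judged to lack output from syt::GFP alone. The reporter may mostly accompany dense-core vesicles, so clear-vesicle synapses can go unnoticed even while other branches shine. The warning sign would be nsyb::GFP puncta in a dendritic region with little peptide.

Her second cross already covers that possibility. The dorsal arbor lacks nsyb::GFP as well, although that reporter labels the terminals of the same cells. Her conclusion thus does not depend on a marker that might be following only peptide. The single-cell tracing also establishes that both regions belong to one neuron.

Some peptidergic brain interneurons are well polarized, and making a peptide is no reason to overrule markers that agree. No region is in dispute, so electron microscopy is unnecessary for this annotation. She should deposit it as written, with the markers listed.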